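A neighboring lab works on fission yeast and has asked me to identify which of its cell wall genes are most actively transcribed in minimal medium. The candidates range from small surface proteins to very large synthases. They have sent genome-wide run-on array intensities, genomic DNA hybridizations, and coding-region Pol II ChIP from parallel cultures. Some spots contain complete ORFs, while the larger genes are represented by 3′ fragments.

Run-on signal arises as engaged polymerases extend their transcripts with labeled nucleotides. Label is skewed toward 3′ ends, possibly because the enzymes travel downstream during labeling. Genomic DNA cannot reveal this, and ChIP skips that reaction. In budding yeast, run-on loses more signal with increasing length than ChIP does, which here would shortchange the synthases. That evidence is from a single platform, so I must measure the effect on this one.

Using all shared genes, I'll turn log2 DNA-normalized run-on and log2 ChIP into z-scores. For complete ORFs and fragments separately, I'll fit each assay against length with lowess, beginning at a 20% span. Merely offsetting the fragment probes would miss the slope inside each group.

The gap, run-on curve minus ChIP curve, implies a fold error of 2^(gap × SD), where SD is the run-on log2 standard deviation. If the curves separate, I'll divide each normalized run-on value by that factor before ranking. Since this takes ChIP's trend as real, I'll check whether rank agreement with independent elongation marks improves.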